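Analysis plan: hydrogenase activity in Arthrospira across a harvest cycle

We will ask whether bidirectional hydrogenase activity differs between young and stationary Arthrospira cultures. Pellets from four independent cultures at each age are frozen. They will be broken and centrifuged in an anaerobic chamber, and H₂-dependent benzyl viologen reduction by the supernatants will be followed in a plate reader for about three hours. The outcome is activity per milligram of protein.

Every supernatant will be desalted and then given reduced glutathione. Even inside a chamber, untreated extract can stop reducing dye after about half an hour, so an apparent age effect could reflect how well each extract holds up. The two steps together can roughly double the peak rate and sustain the reaction for hours.

**Preparation.** All work will be anoxic. We will equilibrate a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, containing 10% glycerol, load 0.5 mL of supernatant, and elute in about 2.5 mL. After measuring protein in the eluate, we will dilute it to 0.5 mg/mL with fresh reduced glutathione at a final 2.5 mM.

**Measurement.** Each well will receive 20 µL of extract and 200 µL of H₂-equilibrated buffer at 30°C, giving 1 mM benzyl viologen. We will read 545 nm for 200 minutes, lowering protein if absorbance leaves the linear range. Viologen reduced with titanium(III) citrate in matching wells will provide the calibration.

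**Calculation.** Activity in µmol H₂/min/mg is blank-corrected slope per minute × 0.22 mL ÷ (2 × absorbance per mM × mg protein in the well). Because lags distort initial rates, we will report 0–30 minutes, the steepest 30 minutes, and 120–150 minutes. Ages will be compared with cultures as the replicates.

**Controls.** Neither glutathione alone nor hydrogenase-free extract should reduce the dye. We will also add hydrogenase-free extract to prereduced viologen to detect reoxidation. Results will be described as net rates, without assuming H₂ saturation.

**Validation.** Support for this treatment is limited to one species, and its mechanism is unsettled. We will therefore first split one extract of each age into untreated, desalted, and desalted-plus-glutathione portions. We will also test whether 2.5 mM glutathione in the assay buffer improves stability.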